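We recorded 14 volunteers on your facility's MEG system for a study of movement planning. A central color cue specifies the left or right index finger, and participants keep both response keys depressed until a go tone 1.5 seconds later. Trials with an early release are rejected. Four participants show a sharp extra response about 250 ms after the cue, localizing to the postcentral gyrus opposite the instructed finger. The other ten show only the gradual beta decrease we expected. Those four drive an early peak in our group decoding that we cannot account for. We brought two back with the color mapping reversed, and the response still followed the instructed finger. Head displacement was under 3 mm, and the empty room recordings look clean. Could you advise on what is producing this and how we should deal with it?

My best bet is that those four twitch or shift pressure on the instructed finger without releasing the key. The resulting sensory feedback would activate contralateral postcentral cortex, yet pass your rejection rule.

Bring two back, plus two without the peak, with bilateral finger flexor and extensor EMG, ideally adding nonmagnetic force sensors. For each person, try decoding the instructed finger from these signals on accepted trials, using a precue baseline. Movement should precede the peak by tens of milliseconds, and quiet trials should lack it. If so, train steady pressure with feedback and reject trials on force or EMG. Then decode again, since tiny twitches can pass even tight thresholds.

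If the peak survives when force and EMG no longer predict the finger, consider somatosensory attention or early motor preparation, since MEG can blur sources across the central sulcus. A finger tactile localizer would help place it.

For now, report decoding with and without those four, and avoid calling the early peak planning. Check their beta too, since twitches also suppress it.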